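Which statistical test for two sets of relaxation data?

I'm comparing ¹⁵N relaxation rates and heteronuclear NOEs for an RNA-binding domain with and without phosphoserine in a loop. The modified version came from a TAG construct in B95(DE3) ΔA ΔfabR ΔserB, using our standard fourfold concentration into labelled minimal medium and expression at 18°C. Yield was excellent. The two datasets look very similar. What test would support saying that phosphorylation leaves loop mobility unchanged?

Normally you would compare residue by residue against an equivalence margin, but that assumes the peaks in your second dataset belong to phosphoprotein. They may well not. B95 cells are missing release factor 1, and under high-density labelling conditions ordinary tRNAs often read the TAG. As much as 90% of an excellent yield can be phosphate-free, so you may have compared wild type with a point mutant.

**Identify what you measured.** Put both samples on a Phos-tag gel. Your phosphorylated proportion is the retarded band's signal over the summed signals of the retarded and normal bands. Use mass spectrometry to look for glutamine or another substitute at the site. Simple dephosphorylation would give serine, at minus 80 Da. Adding phosphatase inhibitors does nothing about substitution.

**If the proportion is low, change how you grow the cells.** This matters far more than the statistics.

1. Pool roughly ten new cotransformant colonies in 25 mL of buffered, non-inducing medium with plenty of glucose and modest antibiotics. Leave it shaking overnight at 37°C to reach OD600 3–8.
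2. Add 1 mL to each 100 mL of complete labelled medium, such as Celtone complete, in 500 mL baffled flasks. Skip the concentration step entirely.
3. Grow at 37°C and 200 rpm to OD600 0.6–0.8, then add IPTG to 1 mM.
4. Keep expression at 37°C unless insolubility pushes you towards 25°C.

Do a dry run without isotope at 25, 30 and 37°C, harvesting after a few hours and the next morning, and let Phos-tag decide. Around 80–90% modified is plausible, but this hasn't been established for many sites.

**Then repeat the comparison.** Check the new batch by gel and mass, clean it up by ion exchange if necessary, and assign the phosphorylated form's peaks. Claim unchanged mobility only where confidence intervals for the differences fall inside a margin you set beforehand.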